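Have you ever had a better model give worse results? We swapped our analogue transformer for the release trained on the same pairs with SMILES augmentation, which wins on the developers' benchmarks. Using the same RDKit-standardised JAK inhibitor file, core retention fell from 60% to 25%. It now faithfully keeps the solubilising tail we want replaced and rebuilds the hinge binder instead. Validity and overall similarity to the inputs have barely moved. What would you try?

I'd first try rewriting the same inputs with the hinge-binding core first and the tail last. A benchmark winner can certainly do worse on a particular job. There are three explanations worth considering, likeliest first:

1. String order is protecting the tail. Augmented pairs that have been aligned often share their opening tokens, which probably teaches a left-to-right model to copy the start and edit later parts. RDKit's canonical strings often start at a tail, so check yours, and ask whether the pairs were aligned. Shuffle atoms with RenumberAtoms, write with canonical=False and keep the strings that complete the core soonest, checking with _smilesAtomOutputOrder. Using rootedAtAtom alone isn't enough, as the string can leave the core early.
2. The new model largely ignores order and prefers core changes, perhaps because the training pairs contain many scaffold hops. Reordering won't help much, so you need to constrain or filter the output.
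3. The release changed its preprocessing or decoding defaults. This is less likely with validity and similarity steady, but compare the configurations and match them.

To separate the first two, take 20 inputs and write each starting from the core, from the tail and in five random orders. Sample about 100 outputs per string from both models with identical settings. Check what actually reaches the tokeniser, because a loader that canonicalises will silently undo the experiment. If the new model's retention rises with the core first, rewrite the whole file that way. If it stays near 25% in every order, the preference is chemical.

In either case, you can force the decoder to begin with the core, written with its rings closed and the tail attachment point last, and let it complete the string. The augmented model should tolerate this if its output strings were randomised in training too.

Score unique molecules with the core intact and the tail changed, since overall similarity hides this failure and retention alone rewards copying. If the new release still loses, go back to the old one with canonical inputs, or use a scaffold decorator such as LibINVENT, which keeps the core by construction.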